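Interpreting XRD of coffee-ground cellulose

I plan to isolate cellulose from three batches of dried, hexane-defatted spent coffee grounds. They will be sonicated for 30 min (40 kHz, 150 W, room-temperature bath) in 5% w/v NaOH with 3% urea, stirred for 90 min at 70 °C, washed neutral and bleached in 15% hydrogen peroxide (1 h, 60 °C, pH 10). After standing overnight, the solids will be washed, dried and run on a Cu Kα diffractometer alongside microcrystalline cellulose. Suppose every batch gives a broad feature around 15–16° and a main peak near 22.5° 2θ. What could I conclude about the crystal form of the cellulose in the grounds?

I read the broad 15–16° feature as the overlapping (1−10) and (110) reflections of cellulose I, and 22.5° as its (200). Cellulose II would instead give peaks near 12°, 20° and 22°.

Could extraction have changed the form? Mercerisation generally needs roughly 10% NaOH or more, and alkali–urea dissolution needs temperatures around or below freezing. Warm 5% alkali falls well short, and bath sonication and peroxide are unlikely to bridge that gap. Moreover, conversion would produce cellulose II, which does not revert on washing or drying, so it cannot explain this pattern.

I also wonder what differs from the microcrystalline reference. It has not shared this treatment, so processing effects would not cancel, and coffee solids may retain considerable mannan. That could distort widths and intensities, compromising a crystallinity comparison. However, dominant crystalline mannan would give a strong peak near 20°, rather than a main peak at 22.5°. Mounting differences would typically shift peaks by only tenths of a degree.

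I would conclude that the isolated crystalline cellulose is predominantly cellulose I, and that this form was present in the grounds and survived extraction. The pattern would not distinguish Iα from Iβ or exclude a small cellulose II fraction.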